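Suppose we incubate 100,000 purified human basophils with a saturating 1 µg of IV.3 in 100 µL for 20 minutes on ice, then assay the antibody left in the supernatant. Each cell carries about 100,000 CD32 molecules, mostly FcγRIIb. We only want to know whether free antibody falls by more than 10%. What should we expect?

Excess antibody on cells rich in its target's relative invites off-target binding. Saturating IV.3 can bind FcγRIIb as well as FcγRIIa, which inflates basophil IIa counts. Labs disagree about this, so anyone counting IIa should check it and pre-block each tube with aglycosylated 2B6.

To change your answer, though, the extra sites would have to consume a real share of the antibody. Your cells offer about 10 billion CD32 molecules in total, while 1 µg of IgG is about 4 trillion molecules. Even filling every site removes only about 0.25%.

Expect no measurable depletion by these receptors. Run the incubation as planned, without 2B6, and compare the supernatant with a cell-free tube.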